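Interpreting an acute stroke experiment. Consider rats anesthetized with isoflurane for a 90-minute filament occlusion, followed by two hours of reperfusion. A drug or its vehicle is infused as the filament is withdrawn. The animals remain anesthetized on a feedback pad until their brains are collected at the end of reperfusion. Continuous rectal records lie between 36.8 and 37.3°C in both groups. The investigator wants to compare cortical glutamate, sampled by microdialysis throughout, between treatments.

Temperature deserves a check in any ischemia experiment, because cooling protects the brain. After isoflurane, the risky period begins when a rat leaves its pad and wakes in a cage near 21°C. Thermoregulation may still be impaired, and core temperature can drop by 2–3°C within about an hour, even with vehicle alone.

These animals never enter that period. They stay on the pad until tissue collection, and the continuous record covers every sample. Core temperature can therefore be taken as measured, at about 37°C, and the ordinary analysis is appropriate.

First, express each rat's glutamate concentrations relative to its own preocclusion baseline. Next, calculate the area under that curve from the start of treatment to the end of reperfusion. Compare these areas between groups, with the rat as the experimental unit, and give the difference with its confidence interval. Report the temperature range alongside the result.

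No recovery warming or temperature adjustment is needed. The conclusion applies to early reperfusion under anesthesia, which is the period observed.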